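Whatever we put into living tissue to observe it may also change it. Pipettes used to record from pairs of brain cells can detect far fewer connections than optical methods do. Possibly the solution escaping from their tips suppresses transmission, although the recordings look perfectly clean.

Plant biologists meet something similar with MitoTracker Red. This dye can make mitochondria appear longer than protein markers do, for reasons that remain unsettled. Repeating the stain gives reassuringly similar pictures, because every sample shares the bias.

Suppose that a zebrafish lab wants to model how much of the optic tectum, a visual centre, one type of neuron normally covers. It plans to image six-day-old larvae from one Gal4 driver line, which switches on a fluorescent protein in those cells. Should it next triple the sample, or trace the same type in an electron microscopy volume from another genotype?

The first choice repeats one intervention in every animal, and repetition cannot expose a shared disturbance. Like the pipette and the dye, the driver touches the very thing being measured. If it stunts branches, the model will understate their reach.

In fruit flies, a split-GAL4 driver line can apparently do just that, even when labelling is bright and repeatable. The cause is untested, and in fish this is only a suspicion. Choose the independent tracing, recognising the cell by features other than its spread. Check too whether familiar cell types are unusually short in the line. Model partial coverage as normal only if the tracing reproduces it.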